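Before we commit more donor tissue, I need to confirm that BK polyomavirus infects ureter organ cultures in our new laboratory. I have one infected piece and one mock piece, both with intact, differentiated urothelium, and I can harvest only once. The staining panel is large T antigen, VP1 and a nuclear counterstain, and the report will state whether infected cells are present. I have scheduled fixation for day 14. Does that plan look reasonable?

Viral proteins become detectable in intact urothelium well before APOBEC3 does. That lag matters when APOBEC3 is the readout, because it appears mainly beside cells being extruded and calls for fixation near day 21. Your panel asks only about large T antigen and VP1, both of which can be widespread by two weeks, so go ahead on day 14. Fix the two pieces together, stain several levels alongside a known positive section, and look for nuclear labelling in the urothelium that is absent from the mock.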